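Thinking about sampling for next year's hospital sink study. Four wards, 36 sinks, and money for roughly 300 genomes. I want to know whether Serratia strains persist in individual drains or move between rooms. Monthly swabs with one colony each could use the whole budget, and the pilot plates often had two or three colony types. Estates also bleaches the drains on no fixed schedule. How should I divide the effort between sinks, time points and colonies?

I'd swab all 36 sinks monthly, freeze generously, and decide what to sequence afterwards. Swabs and freezer space are cheap, while one colony per visit can make coexisting strains look like replacement.

From each positive swab, freeze up to five colonies covering every colony type, plus a sweep of the plate. Identify them by MALDI-TOF first, since your pilot's colony types may be different species, and identical colonies can be different strains.

Spend about 60 genomes early, on four colonies from each of 15 positive sinks, to learn how much diversity one drain holds. Put about 170 into following sinks over time, for example 21 positive sinks at four quarterly visits with two colonies each. Keep the last 70 for the intervening months and extra colonies around apparent moves or replacements. If drains mostly hold one strain, drop to one colony and sequence more dates. If they're very mixed, follow fewer sinks more deeply, keeping neighbouring rooms together, or sequence plate sweeps to screen for known strains.

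Ask Estates to log bleaching by sink and date, and use swabs with a thiosulfate neutraliser. Keep your schedule and swabbing depth fixed, and record days since treatment. I'd require three consecutive negatives before calling a strain lost, because biofilm further down can reseed the drain.

Judge sharing between rooms against the SNP distances you see within drains, using a close reference for each lineage. Get the plumbing plans before you start, too, as shared pipework could explain a match, and genomes alone will rarely tell you the route or direction.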